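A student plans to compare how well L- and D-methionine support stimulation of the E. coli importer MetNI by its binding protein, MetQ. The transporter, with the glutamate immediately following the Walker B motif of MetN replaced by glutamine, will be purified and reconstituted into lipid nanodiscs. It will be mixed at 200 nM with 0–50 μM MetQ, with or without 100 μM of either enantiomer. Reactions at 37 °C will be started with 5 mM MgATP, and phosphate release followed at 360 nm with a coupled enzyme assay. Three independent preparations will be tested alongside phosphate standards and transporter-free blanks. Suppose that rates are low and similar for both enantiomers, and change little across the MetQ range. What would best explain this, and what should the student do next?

Let's follow the phosphate, starting as the terminal group of ATP. At 5 mM, MgATP is plentiful, and a nanodisc exposes both faces of the transporter, so ATP can reach MetN while MetQ reaches MetI. ATP binds and the two MetN subunits close around it. Next, water must attack the terminal phosphate, and the residue that positions and activates that water is the glutamate immediately after Walker B. We have replaced it with glutamine. This substitution typically cuts ABC transporter turnover by roughly a hundredfold or more and favours a closed, ATP-bound state. MetQ may still dock, but almost all our phosphate stays on ATP.

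What reaches the detector, then? We get a trickle from residual mutant activity, spontaneous hydrolysis and any co-purified ATPases. Transporter-free blanks remove the spontaneous part but miss contaminants in the preparation. None of these sources should respond much to MetQ or either enantiomer. Could released phosphate be escaping detection instead? The coupling enzyme would have to be nearly inactive, which the standards would reveal, so that is an unlikely explanation.

We might also wonder whether free methionine is inhibiting the transporter through MetN's regulatory domains. That matters for an active enzyme at 100 μM L-methionine, but it cannot explain low rates without added methionine. This glutamate substitution is not the one that relieves feedback.

So the best explanation is that we have a catalytically disabled transporter, and the flat curves say nothing about enantiomer preference. The student should restore the glutamate and use the regulatory-domain variant N295A to suppress feedback, checking its basal activity against wild type and running methionine-only controls. MetQ should be stripped of co-purified L-methionine, for example by unfolding and refolding, before loading with either enantiomer. We can then repeat the titration, keeping the glutamine mutant as a negative control.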